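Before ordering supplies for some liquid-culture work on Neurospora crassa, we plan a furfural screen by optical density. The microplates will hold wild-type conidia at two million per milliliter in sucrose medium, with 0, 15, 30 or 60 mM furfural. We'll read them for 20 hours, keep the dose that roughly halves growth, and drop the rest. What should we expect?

Discarding options after one kind of reading can be a trap, if that reading hides a difference that matters elsewhere. In mutant screens with this fungus, a deletion may match wild type in wells and still be furfural-sensitive on agar. The cause is unknown, but the mistake requires a mutant that gets judged normal and thrown out.

Your plates contain no mutants. You're choosing among doses for one strain, in the format you'll go on using, so the ordinary reading applies.

Expect growth to fall by roughly a tenth at 15 mM, a quarter at 30 mM and a little over half at 60 mM. Subtract matched blanks and starting absorbance, calculate inhibition as 1 − treated/untreated endpoint absorbance, and take the dose nearest 0.5, which will probably be 60 mM.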